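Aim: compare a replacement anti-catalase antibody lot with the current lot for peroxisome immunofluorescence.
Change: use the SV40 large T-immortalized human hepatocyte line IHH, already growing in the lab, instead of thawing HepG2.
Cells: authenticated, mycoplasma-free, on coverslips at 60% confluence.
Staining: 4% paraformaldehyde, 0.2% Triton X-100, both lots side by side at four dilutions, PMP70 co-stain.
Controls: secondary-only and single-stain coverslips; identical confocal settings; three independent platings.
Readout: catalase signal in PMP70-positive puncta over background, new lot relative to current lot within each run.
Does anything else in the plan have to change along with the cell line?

Both antibody lots will stain the same cell line, from the same plating, with the same fixation and confocal settings. The switch to IHH therefore enters both sides of the ratio. Differences from HepG2 would matter if the new lot were judged against historical HepG2 images, but the reference is the current lot within each run.

Could IHH nevertheless hide a difference between lots? That could happen if it had too little peroxisomal catalase to measure. Hepatocyte-derived cells are a natural source of catalase-containing peroxisomes, however, and large T acts chiefly on p53 and Rb, giving no particular reason to expect their loss. Abundance may differ from HepG2, but four dilutions allow comparison over a range of signals, and the current lot will show whether staining is adequate as part of the experiment itself. A separate pilot would repeat that information.

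What about recognition and access? Both lines are human, so there is no change in the species of the antigen. Paraformaldehyde followed by 0.2% Triton X-100 normally opens peroxisomes to antibodies, and immortalization should not alter that chemistry. Peroxisome number or size could change, but PMP70 identifies the puncta independently of either catalase lot.

Might background favor one lot? Autofluorescence and nonspecific secondary binding are shared and will appear on the secondary-only coverslips, while the single stains reveal bleed-through. Any cytosolic catalase is also present for both lots. If the replacement alone gives extra diffuse staining, that is a performance difference the comparison is meant to detect.

Growth rate could differ between the lines, but the plan specifies confluence, so it does not depend on a HepG2 growth schedule. Three independent platings cover ordinary culture variation, and identity and mycoplasma status are already established.

Nothing else needs to change. Use the IHH cells already growing and run the comparison as written.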